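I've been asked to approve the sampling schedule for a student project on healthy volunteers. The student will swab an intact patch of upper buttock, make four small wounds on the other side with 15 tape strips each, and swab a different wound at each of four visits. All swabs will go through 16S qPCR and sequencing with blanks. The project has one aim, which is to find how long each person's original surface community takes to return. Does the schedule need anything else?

Fifteen strips makes me pause. At this site, that much stripping can leave a swab with no detectable bacterial DNA, because most of the recoverable DNA comes away with the outer layers. Labs get differing results on this, so anyone who wants a fresh wound to represent the deep community should first test it against blanks with their own tape.

But what is the reference here? The student is asking about the return of the surface community, and the swab that defines it comes from intact skin. Those outer layers are all still in place when it is taken. No comparison in the project uses a deep community, so extra patches at 5 and 10 strips would add work without helping to answer the question.

The rest is sound. Each wound is sampled once, so earlier swabbing can't disturb a later sample, and the blanks will show whether an early follow-up has enough DNA to interpret. I'll approve the schedule as written, with each visit compared against the same volunteer's intact patch.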